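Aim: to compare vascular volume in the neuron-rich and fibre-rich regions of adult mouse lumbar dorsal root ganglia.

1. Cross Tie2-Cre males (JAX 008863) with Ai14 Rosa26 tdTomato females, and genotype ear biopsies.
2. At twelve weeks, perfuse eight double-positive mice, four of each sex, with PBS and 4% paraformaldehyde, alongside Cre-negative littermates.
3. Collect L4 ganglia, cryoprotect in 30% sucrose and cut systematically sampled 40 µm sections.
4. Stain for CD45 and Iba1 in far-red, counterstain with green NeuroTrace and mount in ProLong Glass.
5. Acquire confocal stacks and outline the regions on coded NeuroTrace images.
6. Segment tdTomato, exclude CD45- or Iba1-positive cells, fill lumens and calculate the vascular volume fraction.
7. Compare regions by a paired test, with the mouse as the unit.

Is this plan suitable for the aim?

Because Ai14 permanently records Cre activity, tdTomato will mark blood-derived lineages as well as endothelium. This matters in the ganglion, where resident macrophages are plentiful around neuronal cell bodies and could inflate the apparent vascular volume more in one region than the other. However, perfusion removes most circulating cells, and the CD45 and Iba1 exclusion addresses those remaining in the tissue. Sharing a far-red channel is harmless because either marker leads to exclusion. Widespread recombination through the germline is mainly a concern with maternal Tie2-Cre transmission, and this cross uses Cre males.

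The exclusion could introduce its own bias, since macrophages lie closely against vessels in the neuron-rich region and their removal might trim adjacent endothelium. Confocal stacks should nevertheless distinguish most of these cells from continuous tubes, and filling lumens makes the result less dependent on wall thickness. Lipofuscin in neurons is another regionally uneven signal, but it should be faint beside Ai14 at twelve weeks, and the Cre-negative littermates will reveal its level.

The regions also differ in lipid content and vessel orientation. Myelin scatters light, and axial blur enlarges vessels lying in the section plane more than those crossing it, so pairing will not automatically remove optical error. With sections only 40 µm thick, a bright reporter and a high-index mountant, these effects should be modest and would chiefly affect the interpretation of a very small difference. Fixation and mounting may alter vessel calibre, but both regions are processed within the same sections, and the aim does not require absolute volumes in living tissue. Drawing boundaries on NeuroTrace also prevents the vessels themselves from defining the regions.

The plan is suitable and should go ahead as written. The strongest risk, counting labelled immune cells as vessels, is already handled, and it is reasonably unlikely that the remaining effects would create or conceal a substantial regional difference.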